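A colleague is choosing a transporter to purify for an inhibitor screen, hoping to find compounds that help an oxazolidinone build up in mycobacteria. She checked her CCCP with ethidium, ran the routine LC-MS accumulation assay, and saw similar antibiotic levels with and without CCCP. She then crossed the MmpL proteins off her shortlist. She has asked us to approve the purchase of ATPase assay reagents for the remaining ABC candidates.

Put the MmpL proteins back on the shortlist before buying anything. CCCP can raise ethidium yet miss another compound's proton-driven export, so she risks screening the wrong protein. Evidence for this failure is limited, but she can test her candidates directly.

She should knock down each and divide its antibiotic accumulation by the undepleted value, separately for live and fixed cells. Because fixation stops pumping, a ratio above one only in live cells suggests efflux. Fund the screen for a target whose active form reverses that rise while a similarly expressed inactive mutant does not.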